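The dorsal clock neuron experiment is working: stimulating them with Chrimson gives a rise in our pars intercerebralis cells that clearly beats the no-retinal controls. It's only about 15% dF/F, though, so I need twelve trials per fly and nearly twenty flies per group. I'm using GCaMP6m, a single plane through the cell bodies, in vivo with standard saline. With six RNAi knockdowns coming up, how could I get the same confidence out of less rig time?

I'd switch to jGCaMP8s or jGCaMP7s first, since doubling signal relative to measurement noise cuts the trials needed about fourfold.

1. Pilot a plane through the processes where the clock neurons make contact, as neurites often respond more strongly than somata.
2. Run a quick light dose curve and work just below saturation, where knockdowns remain detectable.
3. Compare a few zeitgeber times, then fix the best two-hour window and standardize feeding, because both affect these cells.
4. Reanalyze your existing data using only the first four or six trials. If differences between flies dominate, you can drop the rest now.

Interleave the knockdowns with a shared, background-matched control, screen about eight flies each for large effects, and confirm hits independently. If movement dominates your noise, explants are steadier and quicker.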